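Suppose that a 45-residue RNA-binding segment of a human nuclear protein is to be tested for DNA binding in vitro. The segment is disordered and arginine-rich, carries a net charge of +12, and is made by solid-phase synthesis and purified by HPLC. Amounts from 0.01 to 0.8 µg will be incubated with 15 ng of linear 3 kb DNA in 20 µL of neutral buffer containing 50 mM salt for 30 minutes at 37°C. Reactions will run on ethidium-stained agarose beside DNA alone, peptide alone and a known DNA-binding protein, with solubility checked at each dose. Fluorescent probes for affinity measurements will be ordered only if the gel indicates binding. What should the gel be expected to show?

An arginine-rich peptide with a charge of +12 is attracted to the phosphate backbone of DNA much as it is to that of RNA, and needs no folded structure to bind. The first question is whether the doses are sufficient. At about 330 daltons per nucleotide, 15 ng of DNA contains 45 pmol of phosphate. Taking the peptide as roughly 5 kDa, the series supplies 2 to 160 pmol, or 0.1 to 8 µM. The ratio of positive to negative charge therefore runs from about 0.5 to 40, passing neutrality near 0.02 µg and ending in ample excess.

Complexes could dissociate during electrophoresis, but 50 mM salt screens the attraction only modestly, and ordinary running buffers also have low ionic strength. A 3 kb molecule offers hundreds of sites, so a released peptide can readily rebind. Although one peptide would barely slow a DNA of two million daltons, a hundred would offset a fifth of its charge and add a quarter to its mass, enough to see.

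Neutralized DNA may condense, remain in the well and exclude some ethidium, leaving a faint signal at high doses. However, 15 ng in a single band is visible, so loss of the free band can be followed against DNA alone. The peptide-only lane accounts for staining unrelated to DNA, and the solubility checks address gross precipitation. Nuclease digestion could also remove the band, but a synthetic, HPLC-purified peptide has no cellular source of such contamination.

The gel will very likely show dose-dependent binding. The lowest dose should leave the DNA near its usual position, intermediate doses should retard or smear it, and the highest should deplete the free band, probably with material held at or near the wells. That pattern would indicate binding without implying sequence specificity, which is enough to justify ordering the fluorescent probes. The experiment should go ahead as planned.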